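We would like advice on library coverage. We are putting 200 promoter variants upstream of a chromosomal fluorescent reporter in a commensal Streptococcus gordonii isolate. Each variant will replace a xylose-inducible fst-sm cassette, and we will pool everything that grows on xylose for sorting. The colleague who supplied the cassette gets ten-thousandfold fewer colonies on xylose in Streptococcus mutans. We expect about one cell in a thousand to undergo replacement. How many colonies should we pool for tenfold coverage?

The usual calculation borrows the supplier's selection strength and calls for a little over 2,000 colonies, but that strength may vanish in your host. With XylR(A7S), S. gordonii can grow almost unhindered on xylose, whereas XylR(A7T) selects about a thousandfold. Both work well in S. mutans, so your colleague's counts cannot tell you which you have.

Sequence the whole cassette before using any library DNA. Place A7T, and your current variant if different, at the reporter site in your isolate. Few strains have been characterized, so plate dilutions of several clones with and without 1% xylose. Divide uninduced by induced CFU/mL to obtain R. Choose a clone with R of at least 1,000 that grows normally without xylose.

The edited fraction will be about p = f/(f + 1/R), where f is the replacement frequency, and you should pool 2,000/p colonies. At your f, that means 4,000 when R is 1,000, but two million when R is one. In the latter case, change variants, and try another site if that also fails. Check p in a pilot with a no-DNA control, marker loss tests, and sequencing.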